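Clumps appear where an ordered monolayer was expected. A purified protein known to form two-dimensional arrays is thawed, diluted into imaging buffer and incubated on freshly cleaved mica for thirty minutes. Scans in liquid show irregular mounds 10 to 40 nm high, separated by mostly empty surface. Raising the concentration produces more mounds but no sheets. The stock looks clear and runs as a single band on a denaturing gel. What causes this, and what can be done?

The protein is most likely aggregating before it reaches the mica, through freezing or dilution. Neither a clear stock nor a denaturing gel excludes this.

Spin the thawed stock at 100,000 g for 20 minutes, or gel-filter it, and deposit immediately. Compare light scattering before and after dilution: aggregates in the stock call for unfrozen protein, while aggregates appearing afterwards call for conditions closer to the storage buffer.

If the mounds vanish but sheets don't form, adsorption or assembly is limiting. Try 0.1 mg/ml with 5 to 10 mM calcium or magnesium chloride in phosphate-free buffer, for two hours to overnight in a humid chamber. Failing that, assemble sheets by dialysis under published conditions, then deposit them.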